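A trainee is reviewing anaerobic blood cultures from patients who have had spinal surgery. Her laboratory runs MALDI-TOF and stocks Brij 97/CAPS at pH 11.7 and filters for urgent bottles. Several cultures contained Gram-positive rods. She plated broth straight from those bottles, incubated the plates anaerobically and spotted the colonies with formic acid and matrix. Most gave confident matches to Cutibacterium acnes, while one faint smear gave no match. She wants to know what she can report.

**Question 1. When can sample preparation hide C. acnes?**

It can happen when broth spends two minutes in the alkaline Brij buffer and is then filtered. The organism reportedly lyses, thick wall notwithstanding, and its material is lost. That explanation has little published support, and experience varies between laboratories. Anyone using that route should check each target species in seeded bottles containing blood.

**Question 2. Does that concern affect these identifications?**

It does not. Her colonies grew from untreated broth and went straight onto the target, so the cells met neither buffer nor filter. She can report the confident matches under the usual acceptance criteria, with no tolerance experiment. Whether each isolate represents infection or skin contamination remains a clinical judgement.

**Question 3. What should she do about the unmatched spot?**

She should handle it as an ordinary spotting failure, since a faint smear suggests too little biomass. She should pick the isolate again, spread an even film in duplicate, add 0.5 µL of formic acid, let it dry and add 1 µL of matrix before reading it again.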